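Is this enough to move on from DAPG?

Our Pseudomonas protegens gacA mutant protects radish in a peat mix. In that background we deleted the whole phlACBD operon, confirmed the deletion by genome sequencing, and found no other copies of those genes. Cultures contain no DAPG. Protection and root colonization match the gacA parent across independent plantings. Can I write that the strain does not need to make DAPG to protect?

Put a confidence interval on the difference in protection between the deletion strain and its parent, using pots as the experimental units and plantings as blocks. If it excludes a loss large enough to matter, and both strains clearly outperform the uninoculated control, you can write that sentence.

Unchanged protection can mislead when a mutant lacks only an early gene such as phlD. The remaining PhlABC enzymes may then turn phloroglucinol from the surroundings into DAPG, even in a gacA strain that makes none in culture. Your deletion removed phlA, phlC and phlB along with phlD, and the genome has no spare copies. Any phloroglucinol in the peat would find no pathway to finish it. A separate phlA mutant or a feeding experiment is therefore unnecessary.

Report the sequencing, culture chemistry, colonization and protection data together. State that DAPG production by this strain is dispensable for radish protection in the gacA background and in this mix. That leaves open its contribution in the wild type or in other soils. Then go on to your next candidate.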